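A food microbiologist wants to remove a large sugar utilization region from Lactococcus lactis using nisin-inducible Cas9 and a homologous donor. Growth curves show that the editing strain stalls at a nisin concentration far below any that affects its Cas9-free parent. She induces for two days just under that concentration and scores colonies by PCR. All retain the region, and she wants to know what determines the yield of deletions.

Inducing only as strongly as growth permits imposes a needless limit. Recovered deletions equal cells treated × fraction surviving × fraction of survivors edited. When Cas9 is limiting, the last factor rises with induction. Survival depends on both dose and duration, yet growth curves test only continuous exposure. Shortening exposure therefore allows a higher dose. Before rejecting the guide, induce for one generation at about five times the arresting concentration, within the parent's tolerance, then plate without nisin. Evidence for these settings is thin, so measure both fractions at several doses.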